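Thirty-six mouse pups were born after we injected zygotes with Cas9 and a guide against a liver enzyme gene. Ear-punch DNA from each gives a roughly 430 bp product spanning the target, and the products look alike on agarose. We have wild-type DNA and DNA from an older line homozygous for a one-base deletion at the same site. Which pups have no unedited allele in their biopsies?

Cas9 cuts three bases before the PAM, so most repair indels disturb the last five protospacer bases. A 20-base wild-type primer ending there should therefore reject edited alleles. Pair it with a primer 150–200 bp downstream and reamplify your products.

However, at 1.5 mM MgCl₂, Taq sometimes extends a mismatched primer. Copies descended from that event match perfectly, so complete mutants can give strong bands. You must suppress the initial mispriming, through hotter annealing or less magnesium. Reports conflict on whether heat suffices, so test both on your deletion line and wild type.

Run a temperature gradient in ordinary mix for 16–30 cycles. Separately, titrate 0.75–1.5 mM MgCl₂, finely around 0.8–1.0 mM, using 200 µM dNTPs, 0.5–1 ng template per 25 µl and 40–45 cycles, annealing near or above Tm. Matched priming also needs magnesium, so stay just above its failure point, requiring three wild-type successes with blank mutants.

Because founders can be mosaic, confirm detection of about 1% wild type. Then run pups and controls under standard and selective conditions, and sequence the selective blanks.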